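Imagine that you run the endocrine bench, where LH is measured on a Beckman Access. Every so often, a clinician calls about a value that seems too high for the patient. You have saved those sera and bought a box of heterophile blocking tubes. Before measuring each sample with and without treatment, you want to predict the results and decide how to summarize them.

Most of you will predict a fall, since blockers remove interference. On this assay, you should predict a cluster near no change and a long, ragged tail going up. A substantial minority may at least double, and a few may rise tenfold to fortyfold. Put those same treated sera on a Roche Cobas and they should hardly budge.

Why? The blocker contains mouse antibodies, and Beckman's particles carry anti-mouse antibodies. Their interaction is the likely explanation, although it is unproven. The frequencies also rest on limited evidence, so check your own tube product.

Measure both aliquots on both analyzers, including several interference-free sera. Divide treated by untreated and plot the ratios logarithmically. Give me the median, but also the range and the fractions that doubled or halved. A reassuring median or a nonsignificant Wilcoxon test can conceal a huge error in one patient.

Finally, examine every change beyond 2.8 times your coefficient of variation. When only Beckman rises, suspect the tube, and never call that number corrected LH.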